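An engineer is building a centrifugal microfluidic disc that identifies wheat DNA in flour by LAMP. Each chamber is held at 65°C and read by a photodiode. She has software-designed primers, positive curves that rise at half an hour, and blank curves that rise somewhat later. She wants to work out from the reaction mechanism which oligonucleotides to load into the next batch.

The usual design gives F1c and B1c 20-22 nt each, so that their Tm matches the chamber temperature. Its flaw is that this Tm describes two separate strands meeting in solution.

Consider how the signal arises. Once FIP is extended, its F1c segment shares a strand with F1 and folds back onto it. BIP behaves likewise.

For separate strands, Tm = ΔH/(ΔS + R ln C), in kelvin, where C is the effective strand concentration. Tethered partners have a much higher local concentration, so their stem should survive above its calculated Tm.

Some bases are therefore probably dispensable, while still offering opportunities for misfolding and primer interactions. Removing them from both 5′ ends preserves the primers' 3′ priming segments and often gives quicker or cleaner amplification, in discs as in tubes.

This argument cannot predict the best length. Make four pairs, with both stems near 17 nt/57°C, 15-16 nt/52°C, 14 nt/47°C and 12 nt/40°C, leaving everything else fixed. Around 10 nt, expect slowing. Record replicate positive and blank chambers for 90 minutes, rank pairs by their worst blank, and keep the fastest in the cleanest group. Measure its detection limit separately.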